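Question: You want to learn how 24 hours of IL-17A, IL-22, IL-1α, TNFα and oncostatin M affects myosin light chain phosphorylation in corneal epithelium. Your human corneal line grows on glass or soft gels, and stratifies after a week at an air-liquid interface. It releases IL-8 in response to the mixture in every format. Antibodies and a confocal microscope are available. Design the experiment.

Model answer: Unresponsive cells are not a concern, since IL-8 is induced in all formats.

The important choice is whether a single layer can represent several. Stacking cells shifts their anchorage from matrix to neighbours and changes their differentiation, so a signal associated with either may respond differently.

Epidermis gives grounds for caution. There, this mixture increases myosin phosphorylation in monolayers, even at 0.5 kPa, but decreases it in stratified cultures, possibly for those reasons. The cornea is also layered, so a gel experiment might report the wrong direction, although that needs testing.

I would therefore take the answer from stratified cultures, with monolayers alongside. I would first locate phospho-Ser19 and phospho-Thr18/Ser19 myosin light chain in untreated sections. At 24 hours I would measure background-subtracted intensity in each layer, inspect border continuity, and calculate treated/control ratios within each model. Ratios on opposite sides of one would reveal a reversal. Neither disrupted junctions nor nuclear YAP could replace these stains, because in skin models both appear whichever way phosphorylation moves.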